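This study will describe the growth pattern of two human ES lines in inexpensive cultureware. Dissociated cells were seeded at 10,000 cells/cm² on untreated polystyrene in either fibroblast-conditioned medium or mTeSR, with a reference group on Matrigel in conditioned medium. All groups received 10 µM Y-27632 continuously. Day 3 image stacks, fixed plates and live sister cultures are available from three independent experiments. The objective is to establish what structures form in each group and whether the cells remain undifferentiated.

Each combination of surface and medium will be analysed separately. Pooling the untreated plates as suspension cultures would conceal the main expected difference. ROCK inhibition weakens myosin II-dependent junctions and, in conditioned medium, permits attachment to bare polystyrene. We therefore predict attached, separate cells in that group, failed attachment in mTeSR, and persistent colonies on Matrigel.

Analysis will begin at the plane of the dish surface. Adherent cultures will be stained for Oct3/4 and E-cadherin. The primary outcome will be the cell contact index, defined as Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. We will score about 50–100 cells in at least five areas per experiment and compare with the Matrigel colonies. Total E-cadherin will not be used, because it can persist after junctions disappear.

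Scattered cells will not be classified as differentiated by appearance. We will test Nanog expression, three-germ-layer potential and colony recovery on inhibitor-free Matrigel. Because the predictions rest on one laboratory's work, each line will be assessed individually.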